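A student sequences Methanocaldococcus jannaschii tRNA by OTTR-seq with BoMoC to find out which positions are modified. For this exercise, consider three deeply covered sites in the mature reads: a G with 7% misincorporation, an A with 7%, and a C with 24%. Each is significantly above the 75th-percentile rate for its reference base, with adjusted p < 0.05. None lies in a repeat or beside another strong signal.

**Which sites earn high confidence?**

The A and C do. Besides significance, G and C need rates exceeding 10%, whereas A and U need only exceed 5%.

**Why doesn't significance settle the G?**

Apparently unmodified guanosines often surpass 5%. Their background differs from site to site, so with enough reads the noisier ones beat even a G-specific baseline.

**How should the G be reported?**

List it as moderate-confidence, since it could be noise or partial modification. The boundaries are empirical, so check whether similar rates are scattered across other unannotated guanosines.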